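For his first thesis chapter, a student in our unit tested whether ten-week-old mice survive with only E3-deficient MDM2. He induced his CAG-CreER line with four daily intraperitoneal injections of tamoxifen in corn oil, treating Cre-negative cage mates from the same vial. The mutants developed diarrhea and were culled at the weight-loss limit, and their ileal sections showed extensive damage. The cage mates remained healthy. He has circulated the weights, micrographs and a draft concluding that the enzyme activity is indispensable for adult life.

The damaged organ lay beside the oil bolus just as its cells were losing the ability to clear p53. That combination can cause severe gut injury in mice that would tolerate the same tamoxifen doses subcutaneously. Sharing a vial with Cre-negative cage mates shows only that unswitched mice tolerate the injection. To find out whether switched mice can live, he has to change the route.

First, he should obtain approval for subcutaneous delivery and set up a small pilot of mutants and Cre-positive wild-type littermates. Animals above 20 g get 3 mg on day 1, then 2 mg on days 2, 3 and 4. Dividing by a stock concentration of 20 mg/mL gives 150 µL and 100 µL. Each injection should go into a fresh site over the back and be checked for escaping oil.

Next, he should record weights every day and sample tissues 5 and 10 days after dosing begins. In intestine and spleen, p21 should be up at the first point and falling by the second, although p53 persists. Liver and pancreas lag behind, and he needs plasma ALT, AST and lipase to catch damage that weighing misses.

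He must then exclude weak induction. Allele-specific PCR and p53 accumulation should be comparable to those in his original mutants, and a Cre reporter would strengthen the case. If he can borrow conditional Mdm2 knockouts, their weight loss by roughly day 4 provides a positive control.

Finally, any extended cohort should contain both sexes and spare capacity for male hernias near day 60, which occur regardless of genotype and need their own record. Terminal recombination measurements will show whether unswitched cells have taken over.

The local-stress explanation is unproven, and experience is confined to a single allele in few mice. His own comparison at matched dose and recombination should determine whether “indispensable” stays in the chapter.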